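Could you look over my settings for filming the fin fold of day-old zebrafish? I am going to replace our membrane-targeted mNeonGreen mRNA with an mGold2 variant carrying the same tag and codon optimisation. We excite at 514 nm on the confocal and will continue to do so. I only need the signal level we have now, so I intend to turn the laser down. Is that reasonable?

Yes, turn it down until the membranes give your usual signal. Lowering power goes wrong when people replace mNeonGreen with a monomeric StayGold at 488 nm. In embryos like yours, mStayGold only about matches mNeonGreen, and StayGold-E138D and mBaoJin are dimmer, so there is no spare brightness to trade away. You are using an mGold2 variant at 514 nm, where it really is brighter than mNeonGreen. Less excitation can therefore give the same image. Keep your detector settings, reduce the power while viewing the fin fold, and record at the level that matches your current images.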